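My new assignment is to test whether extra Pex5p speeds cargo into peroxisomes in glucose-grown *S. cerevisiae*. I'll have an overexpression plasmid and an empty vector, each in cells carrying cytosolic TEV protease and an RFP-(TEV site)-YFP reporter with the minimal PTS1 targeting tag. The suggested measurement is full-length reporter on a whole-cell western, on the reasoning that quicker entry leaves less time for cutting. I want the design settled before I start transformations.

The step I can't skip is imaging where the RFP lands. If the protease acts first, RFP loses its tag and remains cytosolic. If import comes first, RFP remains peroxisomal even after a later cut.

The western alone could hand me a false negative, because fast and slow tags can give bands that look alike even when their images plainly differ. I shouldn't overstate that, since it involves one reporter and no band measurements. Perhaps the protease rides in on its substrate, which is untested, or perhaps the eye just misses a difference. Imaging works either way.

First, I'll build vector and overexpression strains with no protease, low protease (pREV1), about 12 times that (pRPL18B) and about 140 times that (pTDH3). A reporter with the faster, enhanced PTS1 will be my positive control.

Next, I'll take confocal images with identical settings and calculate peroxisomal over cytosolic RFP brightness. At the top dose, the enhanced tag should beat the minimal one by around tenfold. I'll report ratios, since percent imported would hang on my guess at peroxisomal volume.

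Then I'll repeat the comparison without protease, using tagged VioE-YFP with cytosolic VioA and VioB. I'll measure prodeoxyviolacein by HPLC relative to matched *pex5Δ* cells carrying empty vector. VioE goes under pRPL18B, where the minimal tag removes about two-thirds of the pigment and the enhanced tag almost all, leaving room to see an improvement.

Finally, to learn whether the western is usable, I'll split cultures of both tags at zero, intermediate and high protease between the microscope and a quickly quenched, quantified blot. It counts only if the uncut fraction follows peroxisomal RFP.

I'll conclude that extra Pex5p improves import if the RFP ratio rises and the pigment falls, even if the bands look unchanged.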